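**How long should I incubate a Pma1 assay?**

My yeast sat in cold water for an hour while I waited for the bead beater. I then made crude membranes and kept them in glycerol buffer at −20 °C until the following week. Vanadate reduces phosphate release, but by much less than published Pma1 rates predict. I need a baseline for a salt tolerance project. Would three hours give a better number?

Remake the membranes from unstarved cells and assay them the same day. Waiting without glucose costs about 80% of Pma1 activity, and frozen storage roughly halves it even with glycerol. What vanadate now inhibits may be purely oligomycin-sensitive background, which also grows with incubation time.

Run separate wells with no inhibitor, 400 µM vanadate and 40 µM oligomycin. Subtract the drop caused by oligomycin from the drop caused by vanadate, provided your strain has no oligomycin-resistant transporter. A remainder within replicate scatter means undetectable. Losses may differ in your hands, so compare fresh and thawed portions.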